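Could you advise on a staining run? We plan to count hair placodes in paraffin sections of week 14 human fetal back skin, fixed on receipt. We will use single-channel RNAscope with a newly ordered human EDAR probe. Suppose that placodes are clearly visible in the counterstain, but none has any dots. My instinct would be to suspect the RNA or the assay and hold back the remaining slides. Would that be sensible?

Yes, troubleshoot that run. There is a case in which blank human placodes are expected: DKK4, although abundant in mouse placodes, gives essentially no RNAscope signal in uncultured human fetal skin. Your probe is for EDAR, however, which native human placodes express strongly and which stains them by this method. A blank in visible placodes therefore points to a technical fault.

1. Run a positive control probe for a housekeeping gene and a negative control probe on neighboring sections. Include a control slide of known quality.
2. If the control slide fails, check the reagents, the hybridization temperature and the order of the amplification steps.
3. If that slide works but your skin has little housekeeping signal, review fixation, target retrieval and protease treatment. Try another block if the RNA appears degraded.
4. If the housekeeping signal in your skin is good, confirm the species and channel of the EDAR probe, and replace it if necessary.

Hold the remaining slides, and begin counting once EDAR stains the placodes you can see.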